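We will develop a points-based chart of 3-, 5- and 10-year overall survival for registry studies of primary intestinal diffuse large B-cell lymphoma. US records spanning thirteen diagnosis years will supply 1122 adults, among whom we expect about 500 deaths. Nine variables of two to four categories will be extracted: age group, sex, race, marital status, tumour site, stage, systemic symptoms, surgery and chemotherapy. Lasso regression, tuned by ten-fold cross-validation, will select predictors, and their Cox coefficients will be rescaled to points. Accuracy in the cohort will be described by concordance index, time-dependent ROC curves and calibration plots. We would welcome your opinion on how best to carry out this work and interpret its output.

Scoring a model on its development patients flatters it, so the first question is by how much. Nine variables with two to four categories yield 9 to 27 coefficients, probably about 18. With 500 deaths, that gives roughly 28 events per coefficient, leaving little room to fit noise. Optimism in concordance should be roughly 0.01 to 0.02, too little to change the interpretation.

Follow-up is a separate limit, since only the earliest diagnoses can reach ten years. This widens uncertainty at that horizon without invalidating the chart, provided ROC and calibration estimates account for censoring. Treatment also follows diagnosis and reflects fitness, so its points cannot be read as treatment benefit, although they remain useful for describing registry patients whose initial treatment is known.

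The work can proceed as planned. Keep each variable's categories together during lasso selection, check proportional hazards, and assign 100 points to the largest coefficient range, converting totals to survival through the baseline survival function. Bootstrapping the whole procedure will quantify the small optimism, and numbers at risk should accompany each horizon. The reported accuracy should be a fair, slightly generous guide to performance in similar US registry patients, with ten-year predictions the least precise.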